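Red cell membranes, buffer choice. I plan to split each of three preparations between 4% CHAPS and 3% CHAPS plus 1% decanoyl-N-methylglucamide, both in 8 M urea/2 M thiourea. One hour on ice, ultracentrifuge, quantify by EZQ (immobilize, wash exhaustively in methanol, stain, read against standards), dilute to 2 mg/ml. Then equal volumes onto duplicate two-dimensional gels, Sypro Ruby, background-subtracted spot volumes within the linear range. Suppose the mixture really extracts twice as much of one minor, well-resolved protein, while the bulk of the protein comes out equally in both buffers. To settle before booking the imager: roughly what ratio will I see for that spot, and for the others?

Let's follow the protein from tube to spot. We load equal total protein, so we measure each protein's share of its extract. That could hide a general improvement in extraction, but here the bulk comes out equally and doubling a minor protein barely moves the total. Even if it made up 1%, we would see about 1.98 for that spot and 0.99 for the rest.

Next we ask whether 2 mg/ml means the same thing in both buffers. An error from the standards cancels if both extracts share it, but a glucamide-specific error would not, and would shift every spot by the same factor. To erase our twofold difference, the assay would have to read the mixture twice too high. EZQ fixes the protein on paper, and the methanol washes remove urea, thiourea and both detergents before staining. We are therefore staining nearly identical protein mixtures, and any remaining bias should be far too small to matter.

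The detergents also accompany the samples into focusing, where they could change recovery. However, CHAPS has no net charge, the glucamide is nonionic, and total detergent is 4% in both. With a well-resolved spot, we have little reason to expect a substantial second effect, and Sypro Ruby in its linear range will preserve the ratio.

So we should see about 2:1 for that spot, mixture over CHAPS alone, and about 1:1 for the others, with ordinary gel scatter of very roughly 20% on individual spots. We can book the imager as planned.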